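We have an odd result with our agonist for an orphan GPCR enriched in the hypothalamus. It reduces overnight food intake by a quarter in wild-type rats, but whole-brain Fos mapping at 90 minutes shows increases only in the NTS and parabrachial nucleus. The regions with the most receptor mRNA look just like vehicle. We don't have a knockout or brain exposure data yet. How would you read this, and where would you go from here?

My first suspicion is that the rats eat less because they feel sick. NTS and parabrachial Fos is typical of visceral malaise, although ordinary gut satiety signals use the same pathway. Either could arise through the vagus or area postrema without the compound entering the brain, and either could be off target.

The quiet hypothalamus doesn't exclude action there, though. A Gi-coupled receptor would probably produce no Fos, and Gs signalling can be missed too, so check the coupling in cells. If it's Gs, pilot pCREB staining in the receptor-rich regions, since it can rise without Fos in some neurons.

I'd first run conditioned taste avoidance and kaolin intake at the anorectic dose, with lithium chloride as the positive control. Record meal patterns too: smaller meals without aversion suggest satiation, whereas pica and avoidance suggest malaise. In parallel, measure unbound drug in plasma and brain at about 30 minutes, 90 minutes and six hours, and compare it with in vitro potency. Meanwhile, check your existing sections for Fos in the area postrema and parabrachial CGRP neurons, which would favour aversion.

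If brain exposure is poor, try ventricular or hypothalamic infusion, and look for the receptor in gut, nodose ganglion and area postrema. If exposure is good, test whether local knockdown blunts the effect. An inactive close analogue and an unrelated agonist are useful specificity checks until you have a knockout, but I wouldn't yet call this hypothalamic appetite suppression.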